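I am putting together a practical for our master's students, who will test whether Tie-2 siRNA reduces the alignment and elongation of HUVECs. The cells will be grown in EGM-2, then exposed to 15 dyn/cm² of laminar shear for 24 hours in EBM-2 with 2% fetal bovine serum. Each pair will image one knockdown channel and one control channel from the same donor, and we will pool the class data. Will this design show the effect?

Yes, it should. The flow medium becomes a problem when the target is VEGFR2, whose knockdown suppresses HUVEC alignment and elongation in M199 but not in EBM-2. That is why a protein should be tried in both before anyone declares it dispensable. Your target is Tie-2, however, and silencing it suppresses both responses in both media. Adding M199 would double the class's work without changing the answer.

Seed the channels with 100,000 cells/cm² on fibronectin, allow 48 hours in EGM-2, and move to your flow medium four hours before the run. Confirm that Tie-2 is depleted and that the cell sheets are still continuous afterwards. Have the students stain VE-cadherin and fit ellipses to the outlines, aiming for upwards of 500 cells from at least five fields in each channel. They can then compare orientation and elongation between the two groups, stating the medium and shear in their reports.

Run the practical in EBM-2 alone, as you planned.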